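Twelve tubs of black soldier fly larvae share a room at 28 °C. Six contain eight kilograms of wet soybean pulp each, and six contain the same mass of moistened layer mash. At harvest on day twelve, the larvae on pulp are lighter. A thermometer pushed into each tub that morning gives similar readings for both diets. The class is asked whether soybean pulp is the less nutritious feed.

**1. What would a quick verdict of "less nutritious" get wrong?**

It would assume equal rearing temperatures. Microbes may heat one feed early, while growing larvae warm another late. Tubs can be more than 20 °C apart along the way and still agree on day twelve. Earlier temperatures are unknown here, so heat and nutrition both remain possible explanations.

**2. What should a repeat record?**

Above all, record every tub's core temperature at least daily from setup. Add pH, edge temperature, larval position and daily sample weights, and count survivors. Plot the readings beside growth in percent per day, calculated as 100 × ln(later weight / earlier weight) / days elapsed. Look for slowing during or after a peak.

**3. If only the pulp runs hot, is heat to blame?**

That remains unproven, because diet and heat vary together and statistics cannot reliably separate them. Report their combined effect. Then rear both diets with and without cooling, at equal ration, moisture and density, and confirm that the cooled curves match. A smaller weight gap under cooling implicates heat.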